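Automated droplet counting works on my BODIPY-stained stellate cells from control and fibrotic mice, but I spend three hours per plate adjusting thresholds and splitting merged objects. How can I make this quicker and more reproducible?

Stop adjusting individual images, and make droplet area per cell your main readout. It barely depends on splitting touching droplets, which removes most of the manual work.

Build one batch pipeline in CellProfiler or Fiji. Correct uneven illumination, outline cells using nuclear and far-red whole-cell stains, and apply a top-hat filter slightly wider than your largest droplet. Set one threshold from wells without BODIPY and your control cells, then use it across the plate. Avoid per-image Otsu thresholding, which turns background into objects in droplet-poor cells.

Include unstained wells from both groups. Fibrotic livers, particularly on choline-deficient high-fat diets, can also yield droplet-rich cells whose green autofluorescence overlaps BODIPY. If you see them, include them when tuning and avoid using green intensity as a measure of lipid content.

If you need counts, use a watershed seeded from intensity peaks, with a minimum spacing of about one small droplet's diameter. Should clusters still defeat it, train Cellpose or StarDist on the images you've already corrected.

Tune on about 20 images spanning both groups, then check against blinded manual counts on a fresh set. Agreement within roughly 10 to 15%, with similar error in both groups, is a sensible target. Lock the settings and review only a random 5% of overlays.

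If thresholds still drift, look at acquisition. Keep staining time and exposure constant, avoid saturation because it merges neighboring droplets, and fix cells at the same time after plating, since stellate cells lose droplets in culture.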